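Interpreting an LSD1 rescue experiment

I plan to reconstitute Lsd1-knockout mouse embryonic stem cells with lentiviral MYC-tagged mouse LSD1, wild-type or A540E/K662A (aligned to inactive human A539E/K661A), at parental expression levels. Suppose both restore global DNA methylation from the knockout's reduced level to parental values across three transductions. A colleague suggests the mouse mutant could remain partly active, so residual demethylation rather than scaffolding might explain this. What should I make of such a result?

LSD1 uses FAD to oxidise methylated lysines, chiefly mono- and dimethylated H3K4, and it also holds partner proteins together through contacts that do not require catalysis. Your two substitutions attack the chemistry in different ways. Human K661 sits near the flavin and supports its catalytic cycle, while A539E puts a bulky, charged residue into the substrate pocket. Together they disable demethylation while leaving the protein available to bind partners.

For your colleague's explanation to work, the mouse active site would have to tolerate both changes when the human one does not, and the remaining activity would have to be enough for complete rescue. Mouse and human LSD1 are roughly 98% identical, with an essentially identical catalytic pocket. The one-residue difference in numbering comes from the N-terminal region, far from that pocket, so A540 and K662 do the same jobs as their human counterparts. Residual activity would be a fair worry with the lysine substitution alone, but you have the double mutant.

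Your expression levels also work against the idea. A large excess of a crippled enzyme might supply useful activity, but at parental abundance any trace would be a very small fraction of normal. If rescue depended on catalysis, you would expect the mutant to fall short of wild type, whereas here it matches it across three transductions.

I would therefore take the result at face value. Rescue by wild-type LSD1 shows that the methylation defect comes from losing LSD1, and equal rescue by the mutant indicates that its demethylase activity is dispensable for restoring global DNA methylation in these cells. That supports a noncatalytic, scaffolding role, for example in stabilising the maintenance machinery of DNMT1 and UHRF1, although the rescue itself does not identify the partners.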